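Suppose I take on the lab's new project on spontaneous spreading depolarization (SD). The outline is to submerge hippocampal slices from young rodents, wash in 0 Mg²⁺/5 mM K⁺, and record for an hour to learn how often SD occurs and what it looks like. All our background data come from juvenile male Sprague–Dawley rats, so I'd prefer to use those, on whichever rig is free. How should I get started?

The two things I was leaving to convenience, animal and chamber, largely determine whether I'll see SD. With flow above and below, about 80% of young mouse slices have it within an hour. With flow above only, about 20% do. Rat slices under dual flow give little or none, although roughly three quarters have seizure-like events.

Those figures apply to C57BL/6 mice of either sex at about three to five weeks and male Sprague–Dawley rats at about three to six. I can't assume them for adults or other strains. Nor should I count on our youngest rats, since the gap appears to remain at three weeks, if only on informal evidence.

Because so much of our work rests on rats, I'll check before paying for a switch.

1. I'll borrow a dual-flow chamber and cut about six rat and six age-matched mouse slices, horizontal and 350 μm thick, from several animals.
2. I'll interleave the species, running 0 Mg²⁺/5 mM K⁺ at 5–7 mL/min and 32°C.
3. I'll record DC potentials in CA3 for the whole hour. SD usually comes once, after half an hour on average, but unpredictably.
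4. I'll score a slowly recovering negative shift of a few millivolts as SD, and burst trains with little shift as seizure-like events.

If neither species gives SD, I'll examine flow, viability and the DC recording. If the rats give it, I'll keep them and plan from my own rate.

If only the mice do, the choice depends on the question. Were epileptiform activity enough, I'd first try seizure-like events as the primary outcome in rats under dual flow. Were rat SD essential, I'd try a true interface chamber, where spontaneous SD may be rare and, anecdotally, can take two hours, or focal potassium if a triggered wave would do.

Our outline requires spontaneous SD in submerged tissue. Unless the rats surprise me, I'm going with mice and dual flow.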